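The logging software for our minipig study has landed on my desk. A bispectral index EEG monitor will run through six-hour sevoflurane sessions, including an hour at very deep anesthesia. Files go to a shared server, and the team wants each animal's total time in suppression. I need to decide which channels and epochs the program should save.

We're trying to time the periods when there's almost nothing to detect. An instrument may treat such periods as failed measurements, conceivably because all it sees is noise. If my program saved only what the monitor approved, it could erase part of that deep hour for good, and our totals would come out short.

I don't know that this monitor does so in pigs. My warning comes from SedLine in dogs, where heavy suppression is sometimes labeled artifact without movement and sometimes passes almost unflagged. Flagging at depth appears much heavier with sevoflurane than with isoflurane or propofol, for reasons unknown. Neither a good nor a bad quality score settles depth.

So I'll save every epoch, with raw EEG, suppression ratio, muscle activity, impedance and quality flags on one clock. In a pilot, I'll plot flags against suppression and muscle activity within each animal. Flagged stretches will go to a person for review, and flat ones with little muscle activity and sound electrodes will count toward the total.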